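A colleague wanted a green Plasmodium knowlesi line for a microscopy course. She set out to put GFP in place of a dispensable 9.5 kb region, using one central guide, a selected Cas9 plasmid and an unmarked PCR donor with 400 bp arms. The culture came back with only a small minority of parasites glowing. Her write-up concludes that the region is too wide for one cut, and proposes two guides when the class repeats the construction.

Blaming the single cut overlooks the easier fix, which is the donor. Arms of 400 bp work well next to a break but lose much of their effectiveness several kilobases away. Doubling them restores a large part of that loss in this species. She should retain her guide, remake the donor with arms of 800 bp or longer, and allow two to three weeks for recovery. Something like half the parasites should then glow. That expectation has not been established across loci, so she should recount before the class relies on it.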